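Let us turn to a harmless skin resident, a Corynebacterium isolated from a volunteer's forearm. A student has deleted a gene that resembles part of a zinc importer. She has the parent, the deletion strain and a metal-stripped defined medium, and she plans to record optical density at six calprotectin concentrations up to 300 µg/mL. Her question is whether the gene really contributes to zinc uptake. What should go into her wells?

Put 25 µM manganese into the main dose series, restore the other nutrients, and add no zinc. You might be tempted to keep manganese scarce too, but remember that calprotectin captures both metals. The parent's zinc importer cannot cure manganese hunger, so both strains struggle and their difference may vanish. Her highest dose holds about 12.5 µM manganese, so this supplement leaves zinc as the shortage that matters. Experience varies between laboratories, so check in a trial plate that your organism tolerates the manganese and that zinc closes any gap.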